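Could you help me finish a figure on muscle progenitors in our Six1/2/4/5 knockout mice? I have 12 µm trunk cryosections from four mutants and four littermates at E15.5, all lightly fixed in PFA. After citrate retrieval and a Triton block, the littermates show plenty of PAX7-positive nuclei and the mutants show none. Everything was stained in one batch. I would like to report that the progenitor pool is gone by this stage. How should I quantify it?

First establish that you can detect PAX7 in a mutant. SIX proteins act upstream of Pax7, so surviving progenitors may make too little for your stain. The littermates prove only that it detects normal amounts.

Take adjacent mutant sections containing back muscle and compare three treatments, each with a no-primary control:

1. Heat in pH 6 citrate at 95°C for 15 minutes, then cool for 20.
2. Immerse in acetone at −20°C for 10 minutes, then air-dry for 10.
3. Do both, starting with citrate.

Block in 5% horse serum with 0.5% Triton for 1–3 hours. Apply primary overnight at 4°C and secondary for 45–60 minutes at room temperature.

Acetone is the key addition, because it can reveal mutant cells that citrate and Triton miss. Evidence for it is limited, so choose whichever treatment gives the clearest specific nuclear signal in your mutants. Restain both genotypes that way and count cells per myosin-positive area, reporting intensity separately. Check MYOD and myogenin for differentiated cells. For now, write "no PAX7-positive cells were detected under these conditions."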